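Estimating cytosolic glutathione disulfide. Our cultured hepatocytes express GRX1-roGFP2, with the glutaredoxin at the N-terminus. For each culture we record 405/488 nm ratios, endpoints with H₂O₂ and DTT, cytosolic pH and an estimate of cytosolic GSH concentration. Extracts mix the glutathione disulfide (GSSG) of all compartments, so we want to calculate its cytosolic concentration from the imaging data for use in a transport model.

Base the calculation on the fusion's own midpoint, about −290 mV at pH 7.0. Borrowing the customary −280 mV of free roGFP2 roughly doubles the calculated GSSG.

1. Titrate free and fused proteins side by side in degassed reduced/oxidized DTT (−323 mV, pH 7.0, 2–3 hours) if you can. Although glutaredoxin is a catalyst, attaching it changes the sensor protein and can lower its midpoint. The shift has had little independent checking.
2. Calculate OxD = (R − Rred)/[k(Rox − R) + (R − Rred)] from background-corrected ratios. The factor k, oxidized over reduced intensity at 488 nm, corrects for the changing denominator of the ratio.
3. Keep values between roughly 0.1 and 0.9, because errors grow rapidly near the endpoints.
4. Calculate E₇ = −290 + 12.85 ln[OxD/(1 − OxD)] in mV at 25 °C, substituting your fitted midpoint if available.
5. Calculate [GSSG] = [GSH]² exp[(E₇ + 240)/12.85] in molar units, taking −240 mV for glutathione. Both couples share the same pH term, so it cancels.
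6. Report the midpoint, since its error enters the concentration exponentially.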